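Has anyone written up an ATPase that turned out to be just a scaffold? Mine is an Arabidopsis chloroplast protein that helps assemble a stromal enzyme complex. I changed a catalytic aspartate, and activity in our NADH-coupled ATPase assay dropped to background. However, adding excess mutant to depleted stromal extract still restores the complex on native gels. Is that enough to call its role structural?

A coupled assay produces its signal when ADP leaves your protein and reaches pyruvate kinase. You therefore get background both from a mutant that cannot cleave ATP and from one that cleaves once and never lets go. Your gel counts finished complexes, and with excess mutant, each molecule may only have to act once. So you cannot call the role structural yet.

Mix the mutant with isolated assembly intermediates and alpha-labelled ATP. Quench samples in acid to release bound nucleotide, separate ADP from ATP by thin-layer chromatography, and subtract a control lacking your protein. Use enough protein to detect one ADP per molecule. A plateau around that level indicates a single turnover. Switching to a free-phosphate kit would leave the same blind spot.

Then remove endogenous nucleotides and compare assembly with buffer, 1 mM ATP and 1 mM AMP-PNP for both proteins. Stimulation by AMP-PNP favours binding as the trigger, although failure is ambiguous because analogues can fit poorly. For now, write that the mutant supports assembly and that repeated turnover appears unnecessary.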